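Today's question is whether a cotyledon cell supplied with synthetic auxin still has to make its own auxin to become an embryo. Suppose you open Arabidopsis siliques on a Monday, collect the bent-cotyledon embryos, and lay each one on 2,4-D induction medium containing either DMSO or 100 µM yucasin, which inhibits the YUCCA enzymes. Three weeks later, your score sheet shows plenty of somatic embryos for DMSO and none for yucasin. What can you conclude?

You can conclude nothing until you know whether those explants lived. Freshly dissected embryos can all die when placed straight onto yucasin, and dead tissue scores zero whatever auxin does. Your thriving DMSO plates only clear the solvent. Look for growth or for bleached, arrested tissue, and if survival is unknown, call the result inconclusive.

Then repeat it with one day of recovery. On Monday, put every embryo on solid B5 with 2% sucrose and 4.5 µM 2,4-D, without inhibitor. On Tuesday, move them all to the same medium with either yucasin or matched 0.1% DMSO. Try 50, 100 and 150 µM, and record survival separately from yield. On day 14, switch to half-strength MS with 1% sucrose and no 2,4-D, and count a week later.

Have you missed the interesting part by waiting? New embryo identity is still about five days from being detectable, although Monday's auxin could contribute. The warning about death comes from one laboratory, so keep a directly exposed plate alongside to check it yourself.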